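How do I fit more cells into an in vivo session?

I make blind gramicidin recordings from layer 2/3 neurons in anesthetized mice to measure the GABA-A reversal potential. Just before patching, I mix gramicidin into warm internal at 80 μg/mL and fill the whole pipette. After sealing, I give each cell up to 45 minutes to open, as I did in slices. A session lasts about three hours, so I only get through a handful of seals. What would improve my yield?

Best answer: Give each seal 10 minutes. With warm, fresh gramicidin at that concentration, good cortical patches open quickly, with series resistance (Rs) dropping from around a gigaohm to roughly 50 MΩ in that time. Those still above 100 MΩ reportedly never become usable, so your slice habit costs an extra 35 minutes per failure.

1. Start a timer when the gigaseal forms.
2. Apply −10 mV steps and log Rs every 30–60 seconds. Rs in MΩ is 10 divided by the transient's peak in nA.
3. Begin recording once Rs levels off below 100 MΩ.
4. If it is still above that at 10 minutes, take a new pipette and find another cell, even if it is creeping downward.

The cutoff comes from one laboratory's experience, so plot Rs against time for your first attempts, failures included. If most fail, remake the solution before allowing more time. If your successes bunch up near the deadline, follow a few slow patches further, and extend the limit only if they give usable recordings.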